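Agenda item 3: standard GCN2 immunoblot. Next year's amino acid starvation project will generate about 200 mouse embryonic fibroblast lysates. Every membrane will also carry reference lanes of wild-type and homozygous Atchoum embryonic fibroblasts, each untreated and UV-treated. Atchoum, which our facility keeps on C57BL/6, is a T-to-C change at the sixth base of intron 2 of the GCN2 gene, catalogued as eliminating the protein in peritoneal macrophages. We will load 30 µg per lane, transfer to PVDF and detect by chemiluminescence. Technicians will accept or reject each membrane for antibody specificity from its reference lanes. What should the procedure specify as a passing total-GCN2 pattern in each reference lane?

With a ladder and four references on a 15-well gel, we have about twenty membranes, so a mistaken acceptance rule would be applied twenty times over. At 30 µg, wild-type fibroblasts should give a clear band near 190 kDa. A protein that large can transfer poorly, but the wild-type lanes would expose that. A short UV treatment changes phosphorylation much faster than it changes the protein pool, so we should expect total GCN2 in both lanes without requiring induction.

How much should we expect in Atchoum? The change is at +6 of the splice donor, leaving the essential GT and the coding sequence intact. That can weaken splicing without abolishing it, and any correctly spliced message makes normal protein. The fraction depends on the cell's splicing factors, while its visibility depends on how strongly the gene is expressed. An undetectable level in macrophages therefore doesn't establish a blank lane in dividing fibroblasts.

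Suppose a tenth of the protein remains. That equals 3 µg of wild-type lysate, which chemiluminescence could well detect, and our technicians would reject a specific antibody on their most sensitive blots. In-frame exon skipping could also leave a product too close in size to resolve. Even requiring a fainter band assumes a reduction we haven't measured, and UV doesn't help, because a cross-reacting protein could be equally unchanged by it.

We need a negative whose blankness follows from its genotype. One extra lane takes us to about 23 membranes and consumes roughly 0.7 mg of lysate, an easy single batch.

Specify a clear band near 190 kDa in both wild-type lanes, with no UV increase required. Record both Atchoum lanes, but let them pass with or without a band. Add a validated GCN2 knockout fibroblast lane lacking the antibody's epitope, and require it to be blank at that position. Residual protein in Atchoum fibroblasts is an unproven risk, but plausible enough that these lanes shouldn't decide specificity.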